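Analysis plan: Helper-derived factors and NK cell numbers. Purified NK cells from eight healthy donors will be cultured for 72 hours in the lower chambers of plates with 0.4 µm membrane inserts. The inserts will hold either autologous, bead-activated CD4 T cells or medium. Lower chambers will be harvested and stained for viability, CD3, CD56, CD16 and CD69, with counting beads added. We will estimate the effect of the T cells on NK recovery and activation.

**Choice of gate.** When NK cells are cultured in direct contact with activated T cells, they can acquire CD3 and fall outside a CD3-negative gate. Such cultures call for a pre-culture label or positive NK markers. Here the membrane keeps the populations apart and only the lower chamber is collected, so that contact never occurs. We will define NK cells conventionally as live CD3−CD56+ singlets.

**Controls.** Single-stained samples will set compensation, and fluorescence-minus-one controls will guide the CD3 and CD69 boundaries. Each donor's gates will be identical across conditions. CD3+ events will be excluded as residual T cells from purification.

**Outcomes.** NK cells per sample will equal NK events multiplied by beads added and divided by bead events. Recovery will be that number, scaled to the whole well, divided by the number seeded. Activation will be the percentage of NK cells expressing CD69.

**Comparison.** We will average replicate wells and compare conditions within donors, reporting the mean paired difference and its 95% confidence interval. Conclusions will apply to help delivered by soluble factors.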